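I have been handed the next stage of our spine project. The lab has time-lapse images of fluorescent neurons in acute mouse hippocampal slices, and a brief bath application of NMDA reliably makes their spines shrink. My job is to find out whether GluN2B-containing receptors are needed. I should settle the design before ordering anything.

These images arise because NMDA occupies the glutamate site, the receptor signals through its cytoplasmic tail, and the shrinking spine holds less fluorophore. Ion flow is not required, so I need to interfere with binding itself.

My reflex would be to order Ro 25-6981, but that acts allosterically at the amino-terminal domain. It can cut the synaptic NMDA response by half while spines shrink normally, and I would wrongly dismiss GluN2B. Ifenprodil uses the same site and carries the same risk.

I will order conantokin-G, which competes at GluN2B's glutamate site. Slices will get 2 µM peptide or vehicle for 40 minutes before recording and continuously afterward. I will image a 30-minute baseline, give 20 µM NMDA for 3 minutes, and compare baseline-normalized fluorescence at 50–60 minutes, starting with eight or nine animals per group.

Controls should lose only about a seventh of their volume, so I will reject baselines drifting over 7%. Preventing most of that loss would implicate GluN2B, though I would want genetic confirmation because the peptide's selectivity is incompletely characterized.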